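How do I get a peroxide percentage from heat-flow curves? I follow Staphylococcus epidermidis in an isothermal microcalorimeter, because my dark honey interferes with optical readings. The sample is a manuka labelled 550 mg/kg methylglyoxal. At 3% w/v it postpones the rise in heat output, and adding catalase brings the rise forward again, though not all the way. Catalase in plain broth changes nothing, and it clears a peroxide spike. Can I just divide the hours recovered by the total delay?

First run ampoules of artificial honey containing 550 mg/kg methylglyoxal (MGO), diluted to 3%, with and without the same catalase dose. Catalase can partly relieve inhibition by MGO alone, whatever instrument is watching. Your present controls cannot detect that, so your ratio could overstate peroxide.

Keep your broth controls and add a sugar-only one. Record for 24 hours and time each curve to one fixed threshold, such as 10% of the untreated peak heat flow. Timing matters because dilute manuka mainly prolongs lag. Subtract the time for broth with the corresponding catalase treatment to get each delay, D. Report non-crossers as over 24 hours and omit them from the arithmetic.

Your recovered hours are P = D(honey) − D(honey + catalase). The new ampoules give R = D(MGO) − D(MGO + catalase). Quote a share between roughly (P − R)/D(honey) and P/D(honey). If P is not clearly above R given replicate scatter, peroxide's role remains unshown.

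That range is unvalidated and assumes additive delays and similar MGO behaviour in both mixtures, so also assay peroxide in your diluted honey.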